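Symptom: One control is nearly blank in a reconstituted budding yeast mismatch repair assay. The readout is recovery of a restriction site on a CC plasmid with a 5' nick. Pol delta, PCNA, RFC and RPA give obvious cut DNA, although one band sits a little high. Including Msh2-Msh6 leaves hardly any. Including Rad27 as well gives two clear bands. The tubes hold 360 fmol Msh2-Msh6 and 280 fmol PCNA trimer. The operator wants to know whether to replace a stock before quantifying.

Likely cause: This is the expected pattern, so keep the stocks for now. Abundant Pol delta restores the site by pushing the nicked strand aside. Msh2-Msh6 shuts down that displacement through its interaction with PCNA, and product returns when Rad27 or Exo1 is supplied.

1. Divide moles of Msh2-Msh6 by moles of PCNA trimer. Yours is 360/280, about 1.3, where almost no product is expected without nuclease. Ratios around 0.4 to 0.8 inhibit partially. These guides apply to 10 µL yeast reactions with 100 ng CC substrate, 20 fmol Pol delta and about 290 fmol PCNA, so titrate in your own conditions.

2. Repeat the blank reaction with PCNA raised above Msh2-Msh6, or with less Msh2-Msh6. Either should restore product. If neither does, look for a reagent or handling fault.

3. Run four tubes together: the core mix, core plus Msh2-Msh6, core plus nuclease, and core plus both. About 5 pmol Rad27 or 1 fmol Exo1 is a reasonable starting dose.

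4. Inspect band positions. The high band in the core lane carries the displaced flap, while its partner runs normally. Mature repair puts both at their expected sizes. Record total cut DNA and mature product separately. Rad27 alone can give a mixture, or mature product at high doses, so correct sizes do not establish mismatch-directed repair.

5. Calculate nuclease-dependent yield as the complete reaction minus the reaction with Msh2-Msh6 and no nuclease. Do not subtract the core lane. Its signal does not persist once Msh2-Msh6 is present, and subtracting it can make good repair look like none. Pol delta can stay at its present level.

6. To establish mispair recognition, substitute a mispair-binding mutant in the complete reaction. It should fail to support Rad27-coupled repair, even though it still suppresses displacement.

This explanation does not cover blank lanes with Pol epsilon, or with too little Pol delta to generate background.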